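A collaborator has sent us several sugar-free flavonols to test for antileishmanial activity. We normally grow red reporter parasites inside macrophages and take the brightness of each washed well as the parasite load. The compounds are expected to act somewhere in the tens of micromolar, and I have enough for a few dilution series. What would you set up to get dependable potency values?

Set up chamber slides beside your plates and base potency on stained amastigotes. In just that range, flavonol aglycones can add red light that passes for living parasites, and neither washes nor blanks reliably remove it.

Fix, stain, and score 200–500 macrophages per culture. Burden is the percentage infected multiplied by mean amastigotes per infected cell. Fit each IC50 from 100 × (1 − treated burden/vehicle burden).

No universal safe concentration is known. Accept brightness only for compounds and doses that add no background to washed, uninfected macrophages and cause no upturn in infected wells.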